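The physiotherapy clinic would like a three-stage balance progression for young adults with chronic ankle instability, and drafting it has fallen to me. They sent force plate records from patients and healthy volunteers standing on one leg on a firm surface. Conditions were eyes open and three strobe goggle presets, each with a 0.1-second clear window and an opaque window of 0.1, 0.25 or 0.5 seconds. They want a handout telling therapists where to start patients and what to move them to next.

The usual progression would follow the presets upward, but that could promote patients to an equally hard or easier exercise. A longer opaque window takes away more vision while also slowing the flicker. I need to establish the difficulty order before writing the handout.

1. I'll calculate occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). The presets give 50% at 5 Hz, 71% at 2.9 Hz, and 83% at 1.7 Hz. They enter my analysis as categories.

2. I'll write down my expectations. Healthy volunteers' velocity should rise by roughly half at the first preset and change little afterward. Patients may sway as much or more at the fastest preset than at the slowest. Evidence for a reversal is slight and its cause is untested, so I must check it here.

3. I'll commit to mediolateral velocity and compute 100 × (preset − eyes open) / eyes open for each person. I'll test the group-by-preset interaction two-sided before combining any presets.

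4. I'll inspect raw velocities within each group, along with trial order and failed attempts. If the slowest preset always came last, practice might make it look easy. Retries also give the least stable patients extra practice and fatigue.

5. I'll request a counterbalanced pilot with eyes-open and eyes-closed trials as reference points. A preset earns a later stage only if it measurably increases the patients' sway. Presets that behave alike will share a stage.

6. If the presets don't separate, I'll hold one constant and pilot a progression from floor to firm foam to soft foam, since softness grades difficulty more dependably. Should the clinic want to change both together, we would need every preset on every surface to credit the goggles with any increase.

The handout will cover standing balance only. Hopping and landing drills will need their own check.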